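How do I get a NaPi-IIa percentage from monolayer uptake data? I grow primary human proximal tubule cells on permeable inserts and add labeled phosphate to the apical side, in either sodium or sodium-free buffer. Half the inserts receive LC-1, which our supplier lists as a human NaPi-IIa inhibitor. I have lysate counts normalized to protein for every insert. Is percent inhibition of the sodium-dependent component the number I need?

Your sodium-dependent counts are the sum of phosphate entering through every active apical sodium-phosphate carrier, potentially including NaPi-IIa, NaPi-IIb, NaPi-IIc and non-SLC34 proteins. LC-1 inhibits the first three, whatever the catalog says. Label your present result "total SLC34 activity."

In human kidney vesicles, calling that result NaPi-IIa overshoots by something like 20–40 percentage points. Culture changes transporter expression, so you will have to measure the gap in your own cells.

Next time, add matched inserts treated with the NaPi-IIa-selective compound BAY-767. Keep solvent equal, stay within linear uptake, and subtract each treatment's own sodium-free value. Then scale the results so that vehicle equals 100 for each donor. Your NaPi-IIa percentage is 100 minus the BAY-767 value. The BAY-767 value minus the LC-1 value gives NaPi-IIb/c, and the LC-1 value itself gives non-SLC34 uptake.

Choose doses from concentration curves on your monolayers, and make sure sodium-dependent leucine uptake is unaffected. Also resist calling the leftover PiT-1 or PiT-2, since neither drug identifies it.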